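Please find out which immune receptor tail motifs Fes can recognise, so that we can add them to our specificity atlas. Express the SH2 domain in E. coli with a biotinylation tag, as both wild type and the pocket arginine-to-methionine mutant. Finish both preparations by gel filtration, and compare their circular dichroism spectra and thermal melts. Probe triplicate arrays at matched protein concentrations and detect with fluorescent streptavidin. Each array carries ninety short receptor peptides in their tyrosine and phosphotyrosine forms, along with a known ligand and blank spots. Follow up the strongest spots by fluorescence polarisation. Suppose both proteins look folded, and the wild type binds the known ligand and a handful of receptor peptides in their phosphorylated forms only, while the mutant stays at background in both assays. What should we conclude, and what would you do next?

My reading rests on the mutant being silent for the right reason. It could have unfolded or aggregated, but gel filtration, circular dichroism and the melts argue against both. It could also have lost its tag to proteolysis or left E. coli poorly biotinylated, in which case it might sit on a spot unseen despite the matched protein concentrations. That would worry me if I had only the arrays. Polarisation needs no biotin, however, and the mutant fails there too.

Could the wild-type signal come from something other than recognition? Streptavidin sticking directly to a peptide would light the same spot on the mutant arrays. Protein sticking to the support would show in the blanks, and general peptide stickiness should include the unphosphorylated partners. Simple attraction to phosphate would hardly select a handful out of ninety phosphopeptides. Dense spots and tetrameric streptavidin could exaggerate weak interactions, so I wouldn't equate brightness with affinity, but binding in solution depends on neither. Binding to the polarisation dye is also unlikely, as it should persist in the mutant and would not explain the arrays.

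The dark spots tell me less. A peptide could have been made poorly, lain inaccessible on the surface, or released the domain during washing. I also cannot tell whether a cell phosphorylates these tails where full-length Fes can reach them. Neither limit undermines a positive entry in an atlas of binding specificity.

I would conclude with good confidence that the Fes SH2 domain directly recognises these motifs, in a phosphorylation-dependent manner, through its canonical arginine pocket. No further control is needed for that claim. My next step is to add them to the atlas as in vitro ligands with their polarisation results, recording the remaining peptides as not detected under these conditions.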